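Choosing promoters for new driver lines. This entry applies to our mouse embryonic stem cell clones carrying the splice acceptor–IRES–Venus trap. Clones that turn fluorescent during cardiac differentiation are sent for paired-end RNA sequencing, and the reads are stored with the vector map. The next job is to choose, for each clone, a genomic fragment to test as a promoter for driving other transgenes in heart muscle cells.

An IRES separates the acceptor from Venus, leaving room for cryptic splicing that removes it without abolishing fluorescence. Searching at the designed junction could therefore miss the main transcript and send you to the wrong promoter.

1. Search both orientations for the first bases of Venus, using enough to have no mouse genomic match. Every fluorescence-producing message retains this coding sequence.
2. Require a Venus-specific mate, to exclude chance matches and other markers.
3. Extend upstream until vector identity ends, trim the vector bases, and map the rest. Leftover cassette sequence can spoil alignment.
4. Check for a preceding cassette AG and a host donor, which support true splicing.
5. Compare junctions and cassette coverage between clones, since evidence for bypass rests on one insect construct. Trust junctions more, because folding can depress IRES coverage.
6. Verify a downstream, correctly oriented insertion by flanking PCR, to confirm the locus.
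7. Trace the joined transcript to its first exon before choosing a fragment. That exon may be unannotated and tens of kilobases from the coding region.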